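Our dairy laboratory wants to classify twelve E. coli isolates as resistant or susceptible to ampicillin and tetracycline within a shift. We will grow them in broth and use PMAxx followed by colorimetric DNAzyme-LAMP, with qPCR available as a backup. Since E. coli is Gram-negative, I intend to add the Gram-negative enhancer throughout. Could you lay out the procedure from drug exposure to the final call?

The detail that stands out is enhancer in your ampicillin tubes. It can reduce the signal of exposed resistant cells to the heat-killed level, making them look susceptible. Tetracycline does need it, because with dye alone susceptible cells can look resistant. These effects are established for a resistant and susceptible strain pair in broth and could vary by isolate.

1. Adjust each culture to about 10^7 CFU/mL.
2. In every run, include known resistant and susceptible strains that will receive each drug. Add live, heat-killed and no-template controls too, though these cannot catch errors that depend on antibiotic exposure.
3. Mix cells with an equal volume of drug to reach 16 µg/mL ampicillin or 8 µg/mL tetracycline. Incubate for 30 minutes at 37°C.
4. Add PMAxx to 25 µM. **Include 1× enhancer for tetracycline only.**
5. Hold the tubes in darkness for 10 minutes, then illuminate them on ice for 10 minutes.
6. Extract DNA, run your DNAzyme-LAMP assay, and measure absorbance at 655 nm.
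7. Calculate signal-to-noise as (sample − blank)/(no-template control − blank). Set the cutoff at the no-template mean plus two standard deviations on the same scale. A drug-exposed sample above it reads as resistant.
8. Check that live and exposed resistant controls retain signal, while heat-killed and exposed susceptible controls lose it and no-template reactions stay negative. If any control fails, record the result as indeterminate, repeat, and confirm by broth microdilution.
9. To verify the readout by qPCR, subtract Ct without dye from Ct with dye. Resistant cells should resemble live controls, and susceptible cells should give larger differences. Agreement cannot exclude a dye error, since both readouts share it.

Expect around one call in eight to differ from earlier microdilution results, including some false susceptibility, though changed isolates or reference mistakes may contribute. Proceed with separate dye mixes for the two drugs and label your calls presumptive.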